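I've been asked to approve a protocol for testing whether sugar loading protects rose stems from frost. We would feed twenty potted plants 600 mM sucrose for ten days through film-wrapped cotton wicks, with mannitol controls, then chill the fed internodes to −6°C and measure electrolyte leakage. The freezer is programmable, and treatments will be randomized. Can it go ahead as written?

Tracing the dose from tube to tissue, I see a heavy solution spending days spread over fibers. Even slow water loss in such a place can bring dissolved material out as a solid, which then goes nowhere.

Sugar does this on rose wicks from about 300 mM, probably because of evaporation, and I can't count on wrapping to prevent it. Our supposedly loaded stems might gain little sugar, leak as much as the controls, and lead us to dismiss a real protective effect.

I'll keep 600 mM but rewrite the feeding step for both groups. We'll cut the adjacent leaf back to its two innermost leaflets and immediately put the rachis tip into a 1.5 mL tube of solution, topping up to keep it under. On day seven we'll trim off 0.5 cm and reimmerse it without delay.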